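A draft bacterial genome of nearly full length is easily taken to contain nearly every transfer RNA gene. With short unpaired reads, it may lack half of them, because they cluster in repeats that drop out during assembly. Deeper sequencing leaves the same holes. A healthy total can thus conceal the selective loss of particular members.

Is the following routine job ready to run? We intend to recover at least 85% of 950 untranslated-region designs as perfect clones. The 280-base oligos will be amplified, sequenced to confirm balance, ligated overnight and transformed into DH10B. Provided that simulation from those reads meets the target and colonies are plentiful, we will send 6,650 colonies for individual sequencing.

Approval here depends on an early measurement and a final total, with a recovery step between them. When recovery is unequal, favoured members fill the space left by others, and the total looks fine. Crowded plates can reassure in the way that genome length does, while hundreds of designs are too rare to pick. Repeat losses can be anticipated from a reference, but cloning losses have no established cause and must be measured.

The job is not ready. Cloning can severely skew balanced, equal-length pools. Treat the amplicon simulation as a best case that, on limited evidence, may be 10 to 45 percentage points high.

1. Keep outgrowth short, and aim for far more than 6,650 independent transformants.
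2. Scrape representative plates carrying many times that number, and reserve others.
3. Sequence the plasmids with minimal amplification.
4. Recalculate recovery from plated frequencies, including undetected designs and pilot error rates.
5. If the curve flattens below 85%, reclone or resynthesise the missing designs, since extra picks will barely help.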